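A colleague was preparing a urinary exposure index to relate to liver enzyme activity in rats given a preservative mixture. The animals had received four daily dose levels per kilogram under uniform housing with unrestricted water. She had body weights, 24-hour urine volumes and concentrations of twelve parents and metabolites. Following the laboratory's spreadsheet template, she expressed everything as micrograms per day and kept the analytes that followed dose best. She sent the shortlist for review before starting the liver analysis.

The shortlist should be rebuilt with concentration as the starting point. The template assumes that multiplying by volume removes noise, but here it could weaken the dose relationship for most of the panel, so useful markers may have been discarded.

Shared conditions and daylong sampling probably suppress much of the dilution beforehand. Multiplication cannot repair differences in absorption, metabolism or assay recovery, and it introduces error from incomplete collection. Lipophilic compounds, whose concentrations may be almost independent of flow, are the likeliest casualties. Polar metabolites can also decline, and their gains may amount to only a few hundredths in R².

The revision should take each analyte through these steps.

1. Examine volume across doses. If it shifts, the conversion changes the signal along with the noise.
2. Restore the concentration column beside concentration × volume. Add amount per kilogram if body weights differ.
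3. For detected samples, subtract dose-group means from log concentration and log volume to obtain c and v. Conversion changes the residual variance by Var(v) + 2Cov(c,v).
4. Regress c on v. A slope of −1 indicates pure dilution, and zero indicates independence from flow. The variance falls only below −0.5.
5. Fit each measure against dose using the same rats. Resample rats with replacement within groups, refit both, and obtain an interval for the R² difference. Accept amount only where the improvement is persuasive.
6. Inspect rank correlation and overlap between adjacent doses. Overlap at the top may reflect a flattening response, which should be considered before dilution is blamed.

She can then reselect the markers and proceed to the liver analysis. The expected sizes have little evidence behind them and the explanation is unproven, so her own comparison should decide. They would not apply if the mixture altered kidney function. Any report of the fraction of dose excreted still requires amounts.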